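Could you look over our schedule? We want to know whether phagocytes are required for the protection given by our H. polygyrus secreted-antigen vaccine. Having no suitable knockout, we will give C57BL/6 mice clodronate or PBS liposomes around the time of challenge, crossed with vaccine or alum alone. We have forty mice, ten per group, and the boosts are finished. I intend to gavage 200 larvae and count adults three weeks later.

Most people would run all four groups to day 21 and test the interaction between depletion and vaccination. That needs enough survivors in each. Larvae break out of the intestinal wall around days 7–9, and mice with impaired monocytes or macrophages can die with gut bleeding at that stage. Vaccination can spare CCR2 knockouts, but with clodronate you should be prepared to lose half or more even of the vaccinated animals. The evidence is thin, so establish the risk in your own facility.

1. Start with a small pilot of depleted mice: unvaccinated and infected, vaccinated and infected, and uninfected. The last group reveals harm from clodronate alone.
2. Settle humane endpoints with your vet. Watch weight, pallor, posture and faecal blood closely on days 6–10, and examine every casualty for intestinal haemorrhage.
3. If the pilot loses animals, collect vulnerable groups and matched comparators on days 5–6. You will learn about establishment and cell recruitment, although it is too early to measure expulsion. A lower dose for everyone might rescue the late count, but needs another pilot.
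4. Make vaccinated depleted versus vaccinated PBS-liposome mice your main late comparison, and give the burden difference with a confidence interval. Alum mice on PBS liposomes show that the challenge took.
5. Calculate protection as 1 − (vaccinated mean / control mean), saying if the controls were undepleted. Test the interaction only if all four groups remain largely intact.
6. Present survival next to burden. A lost group is unavailable and must never be entered as zero. A handful of survivors may be unrepresentative, which could affect your main comparison too.
7. Verify depletion in the intestine itself, and search the wall for live worms.

If the depleted survivors clear their worms, you can say that those animals remained immune, but you cannot extend that to the ones that died.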